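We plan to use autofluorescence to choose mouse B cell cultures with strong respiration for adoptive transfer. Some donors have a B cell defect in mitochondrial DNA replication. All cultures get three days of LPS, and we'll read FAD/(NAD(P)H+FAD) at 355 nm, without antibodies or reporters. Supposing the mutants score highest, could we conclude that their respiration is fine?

Spillover is the usual concern with such dim signals, but your cells carry no labels to spill. I'm more interested in the fact that some will have lived with their defect for days. Our expectations for an indirect readout usually come from sudden inhibition, whereas cells that grow under a handicap can settle into quite another state.

Blocking respiration abruptly makes NADH pile up and lowers your ratio. Your mutants, however, may never gain the NAD(P)H that activation normally brings. That leaves the denominator small, and you could select your weakest respirers as your best.

So no: activated B cells with impaired mitochondrial DNA replication can have a higher ratio while respiring less. The mechanism is unsettled and laboratories' results differ, so test your own cultures. Run resting cells of each genotype alongside them, and inspect both channels separately. Equilibrate aliquots for 45–60 minutes with and without glucose, since fuel can change the gap. Record a baseline, add oligomycin, titrated around 10 µM, and reread until the signal levels off. Respiring cells should gain NAD(P)H. If a high-scoring culture barely responds, suspect poor respiration, and measure its oxygen consumption before choosing it.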